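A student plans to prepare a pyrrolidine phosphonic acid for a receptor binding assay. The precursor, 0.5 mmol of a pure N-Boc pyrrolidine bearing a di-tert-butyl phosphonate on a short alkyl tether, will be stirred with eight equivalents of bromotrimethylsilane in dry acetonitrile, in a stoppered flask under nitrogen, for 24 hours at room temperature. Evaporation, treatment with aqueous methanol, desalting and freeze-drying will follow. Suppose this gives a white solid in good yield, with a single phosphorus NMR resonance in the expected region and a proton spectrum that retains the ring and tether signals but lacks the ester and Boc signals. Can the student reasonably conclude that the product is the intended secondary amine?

Your student has 4 mmol of bromotrimethylsilane for two esters and one Boc group, together 1.5 mmol of cleavable groups. That is a comfortable excess, and 24 hours is ample for such labile groups. Aqueous methanol then rapidly hydrolyses the silyl esters and any silyl carbamate. Incomplete deprotection would leave conspicuous tert-butyl signals, which you say are absent.

The main chemical question is whether the liberated nitrogen could react again, since the stoppered flask retains up to 1.5 mmol of alkyl bromide. With methyl or ethyl esters, a day's contact could make N-alkylation a concern. Here the by-product is tert-butyl bromide, which is effectively unable to undergo SN2 substitution, and the nitrogen will be largely protonated or silylated, making it a poor trap for a tert-butyl cation. An N-tert-butyl product would also show a nine-proton singlet. Similarly, addition to acetonitrile would give an amidine with an extra methyl singlet, while any N-tert-butylacetamide from the solvent would show both kinds of signal. None could make up much of the solid unnoticed.

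The carbon–phosphorus bond and the saturated ring are stable under these conditions, consistent with the retained ring and tether signals. The single phosphorus resonance in the expected region also argues against appreciable monoester or condensed phosphonate. These spectra do not distinguish the zwitterion from a hydrobromide, but desalting addresses that, and both give the same ligand in assay buffer.

With a pure precursor and those spectra, the risk of a wrong structure is very small. The student can reasonably conclude that this is the intended secondary amine and go ahead as usual.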